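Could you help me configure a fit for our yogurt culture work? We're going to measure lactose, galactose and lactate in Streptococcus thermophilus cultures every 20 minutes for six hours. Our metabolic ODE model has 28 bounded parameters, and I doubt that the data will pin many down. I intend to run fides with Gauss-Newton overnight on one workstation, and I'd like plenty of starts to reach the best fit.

Choose the two-dimensional subproblem solver, which searches the plane of the gradient and Newton directions. Exact solving sounds better, but with your kind of model and setup it usually yields fewer successful starts per gradient evaluation.

Experience differs among labs, so first send the same 100 starts through both solvers with all other options matched. Score a success for finishing within two negative log-likelihood units of the combined best. Compare successes overall and per gradient evaluation, then run the two-dimensional solver overnight unless it clearly loses.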